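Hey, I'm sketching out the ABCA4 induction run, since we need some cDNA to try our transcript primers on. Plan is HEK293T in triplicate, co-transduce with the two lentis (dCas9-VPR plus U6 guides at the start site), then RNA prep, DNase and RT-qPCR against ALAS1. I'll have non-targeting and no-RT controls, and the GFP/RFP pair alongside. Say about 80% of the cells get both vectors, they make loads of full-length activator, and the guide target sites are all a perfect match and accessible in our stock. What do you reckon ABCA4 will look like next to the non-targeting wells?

ABCA4 is barely expressed in HEK293T, so there's plenty of room for it to rise. You've got abundant full-length activator and matching guides at an accessible start site, which is what VPR needs. It recruits the transcription machinery itself, so you don't need photoreceptor transcription factors.

The 20% or so of cells missing a vector will dilute the signal, but that only brings the bulk level down to about 0.8 of what a fully transduced well would give. That's a third of a PCR cycle, against an expected shift of many cycles. ALAS1 should stay about level between the groups, and the no-RT wells should be blank or very late. If the non-targeting wells are near the detection limit, the exact fold change will be loose, but the difference will still be obvious.

I'd expect ABCA4 to be strongly up in all three replicates, as a rough guess a hundredfold to a thousandfold or more (about seven to ten cycles earlier), with ample cDNA for trying your primers.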